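In adults with surgical sepsis, EasySep magnetic selection for CD66b from fresh peripheral blood mononuclear cells (PBMCs) captures monocytic cells alongside granulocytic ones. CD66b is usually treated as a granulocyte marker, but the product contains two populations:

- CD66b-high CD14⁻CD15⁺ cells are granulocytic and resemble polymorphonuclear myeloid-derived suppressor cells (PMN-MDSCs).
- CD66b-low CD14⁺CD15⁻ cells resemble monocytic MDSCs.

Both count toward CD66b⁺ purity. Calling the product "low-density granulocytes" or "PMN-MDSCs" therefore overstates its granulocyte content and risks crediting granulocytes with monocytic transcripts or functions.

The likely explanation is that some monocytic cells in sepsis express enough CD66b to be captured, since its gene, CEACAM8, is expressed in several myeloid populations. Alternatively, their dim signal may come from attached granulocyte fragments.

The typical monocytic share isn't established, so check a few products from each study group by flow cytometry:

1. Block Fc receptors and stain an aliquot for viability, CD66b, CD14 and CD15. Set the CD66b threshold with a control containing every stain except CD66b.
2. Gate live single cells, keeping monocytes within the scatter gate.
3. Plot CD66b against CD14 and count the CD14⁺, CD66b-low cells, including any below the CD66b threshold. Use CD15 only as support, because it can separate these subsets poorly in septic PBMCs.

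Judge that share against your readout. For bulk sequencing, the monocytic share of RNA is fr/(fr + 1 − f), where f is the monocytic cell fraction and r is their RNA yield per cell relative to granulocytes. For illustration, f = 0.1 and r = 5 give about a third.

Run the same check with other CD66b kits, whole blood, healthy controls, or conditions such as trauma and cancer, where the product's composition isn't established.

Bulk selection is enough when you ask only whether the whole fraction suppresses T cells. For counting granulocytic cells in unselected PBMCs, standard CD14⁻CD66b⁺ gating avoids this particular mix-up, because it already excludes CD14⁺ cells.

If the monocytic share is negligible for your readout, proceed and keep CD14 in routine purity checks. Otherwise, call the product "CD66b⁺ cells from PBMCs," report both shares, and attribute results to the mixture. If you need granulocyte-specific results, first try sorting CD66b-high CD14⁻ cells or depleting CD14⁺ cells before selection. Extra handling may activate or lose granulocytes, so recheck composition, recovery and activation before using them.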